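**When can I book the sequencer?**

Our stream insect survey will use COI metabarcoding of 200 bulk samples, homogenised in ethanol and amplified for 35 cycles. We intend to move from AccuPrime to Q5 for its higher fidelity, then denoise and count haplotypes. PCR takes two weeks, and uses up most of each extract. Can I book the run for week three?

**Best answer:** Your calendar treats an improvement on one measure as an improvement on all. Such swaps can trade a correctable fault for a stubborn one.

Denoising corrects most miscopied bases, but software misses many chimeras, which arise when partial products prime on related sequences. With bacterial 16S V4, your swap can halve base errors yet multiply chimeras roughly ninefold. COI may behave differently, but if it follows suit you'll count false haplotypes, with little DNA left for repeats.

Since fidelity is no guide to chimera formation, schedule a small sequencing run first. Pool DNA from individually barcoded insects, and amplify it and some spare extracts with each enzyme at 25, 30 and 35 cycles. Measure hybrids against those known barcodes, and base errors separately after denoising. Settle the enzyme on both figures and yield, then book the main run for two weeks after that decision.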